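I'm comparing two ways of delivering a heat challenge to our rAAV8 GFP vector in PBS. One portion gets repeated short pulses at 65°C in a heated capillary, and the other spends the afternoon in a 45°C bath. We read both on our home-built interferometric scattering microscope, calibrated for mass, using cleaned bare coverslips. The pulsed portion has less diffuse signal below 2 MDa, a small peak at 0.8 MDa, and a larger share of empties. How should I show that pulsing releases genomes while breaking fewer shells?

Reprocess the movies with negative events retained before you rank the treatments. Your microscope detects landings on glass just as a commercial mass photometer does, and capsids that repeatedly land and leave can bring a diffuse false signal with them. Above roughly 60°C, capsids containing VP1/VP2 tend to stick, unlike VP3-only ones. Your pulses may simply have quieted that background. Neither PBS nor unheated vector provides a valid subtraction.

For both portions and an untreated control, count mirrored capsid windows and calculate U = unbinding/(binding + unbinding). Values near 0.5 mean reversible contact, and values near zero mean sticking. If counts within 2 MDa on both sides of zero fall with U, suspect adhesion, but do not subtract one side from the other. Report fragments only if sedimentation velocity at 230 and 260 nm supports them.

Then measure with and without nuclease, which tests your 0.8 MDa peak and uncovers capsids with tethered genomes. Your empty share could rise merely because full capsids were lost faster. Repeat with verified empty-free vector or an internal standard, and check for aggregates by measuring absorbance before and after a slow spin.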